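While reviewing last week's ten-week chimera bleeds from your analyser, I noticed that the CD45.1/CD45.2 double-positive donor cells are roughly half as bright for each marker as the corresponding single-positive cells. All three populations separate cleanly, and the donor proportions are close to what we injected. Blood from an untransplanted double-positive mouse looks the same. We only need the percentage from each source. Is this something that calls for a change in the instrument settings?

No, leave the settings as they are. This is exactly how those cells should look. A CD45.1/CD45.2 mouse has one copy of each allele and expresses both, so its cells carry a normal total amount of CD45, with about half available to each antibody. Single-positive cells have two copies of the same allele and are therefore about twice as bright for that marker.

Your untransplanted mouse confirms that this comes from the genotype and has nothing to do with the transplant. Raising the voltage would move all the populations up together and leave the twofold difference in place. Since they separate cleanly, it has no effect on your percentages.

Keep drawing three gates on the CD45.1 versus CD45.2 plot, with the double-positive gate placed where those cells actually sit. Gate on live singlets first, because a CD45.1 cell stuck to a CD45.2 cell also appears double positive, usually at full brightness for both. Use the same panel and template for later bleeds so that the time points stay comparable.

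If your panel includes lineage markers, report each source within B cells, T cells and myeloid cells separately, since surviving host cells tend to be concentrated among T cells. Last week's numbers are fine to use as they stand.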